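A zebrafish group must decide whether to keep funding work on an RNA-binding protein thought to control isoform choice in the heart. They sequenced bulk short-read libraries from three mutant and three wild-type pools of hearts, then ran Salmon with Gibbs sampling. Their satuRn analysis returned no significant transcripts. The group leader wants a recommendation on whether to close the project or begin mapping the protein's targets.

**1. Does the empty list justify closing the project?**

No. With three to five replicates, satuRn's empirical P-values detect little even when usage really changes.

**2. Which analysis should inform the decision?**

They should use diffSplice in edgeR 4.6 or later, which is far more sensitive and controls false discoveries. Because ambiguously assigned reads inflate variance, they first import with catchSalmon and take `catch$counts / catch$annotation$Overdispersion`. They build a DGEList with gene identifiers, apply filterByExpr and normLibSizes, and fit glmQLFit. Running diffSplice on the genotype coefficient, followed by topSplice, gives candidate targets. The evidence is simulation-based and not all labs agree, so they should confirm that division raises the prior degrees of freedom and that t-test P-values are flat away from zero.

**3. Can the divided table be reused for a second opinion?**

It suits limma and gene-level DEXSeq. However, satuRn must keep raw estimated counts, since dividing puts more false positives among its leading hits. DRIMSeq is a poor referee because its error rate stays excessive with either table.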